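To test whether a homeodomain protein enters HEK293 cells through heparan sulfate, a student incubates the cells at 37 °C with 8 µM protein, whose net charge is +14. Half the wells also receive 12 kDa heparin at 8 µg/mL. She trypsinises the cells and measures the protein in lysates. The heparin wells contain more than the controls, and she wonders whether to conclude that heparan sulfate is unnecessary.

1. The protein outnumbers heparin's binding sites about threefold. How do we know, and why does it matter?

Chains are at 8/12 = 0.67 µM, giving R = 12 proteins per chain. Capacity, estimated from the charge ratio, is n = 55/14, or about 4. Overloaded long chains can form aggregates that cells apparently endocytose, raising uptake severalfold. Her result therefore does not refute heparan sulfate dependence, which deficient cells could test.

2. Could she have predicted the rise from that ratio?

No. Low doses can also inhibit, and findings differ among laboratories. She needs a dose series spanning R = n, which falls at 24 µg/mL. She could use 0, 3, 8, 24, 72 and 150 µg/mL, with competition expected from about 72, where R = n/3.

3. What would support aggregate endocytosis as the explanation?

Dynamic light scattering should show particles in the unfiltered enhancing mixture, but not with protein alone or excess heparin. The same dose should inhibit at 4 °C, compared with protein alone at 4 °C. A 20-residue heparin fragment should produce neither aggregates nor an increase.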